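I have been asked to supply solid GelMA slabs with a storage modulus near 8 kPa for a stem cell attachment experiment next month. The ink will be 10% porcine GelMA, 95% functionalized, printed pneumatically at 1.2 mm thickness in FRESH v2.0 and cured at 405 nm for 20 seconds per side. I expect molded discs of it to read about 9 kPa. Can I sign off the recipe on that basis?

My difficulty is that the cells will sit on prints. This ink comes out of a gelatin microparticle bath more than ten times softer than it casts, and swells about twice as much. Solid infill won't save me. Dividing 9 kPa by 15–20 gives a first guess of 450–600 Pa, nowhere near the request.

So I need prints on the rheometer after bath removal, beside castings from the same batch with matching thickness, light exposure and rinsing. I'll use 8 mm punches and sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. Prints scatter more, so I'll make three independent batches and note the extrusion pressure.

The bath may leave pores, but weaker curing or dilution could also be responsible. That makes it worth giving some prints a longer cure, which I'll adopt if it recovers much of the stiffness.

I'll warn the group today to expect hundreds of pascals, and I'll sign off a recipe only on the modulus measured in its prints.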